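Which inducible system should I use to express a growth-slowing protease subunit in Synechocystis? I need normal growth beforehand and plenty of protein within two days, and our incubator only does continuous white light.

I'd use the rhamnose-inducible rhaBAD promoter with its activator RhaS, both from E. coli. It has low background and strong output in Synechocystis, and rhamnose is stable in light and isn't consumed, so one dose lasts.

Grow to an OD730 of about 0.4 to 0.6, add 1 mg/mL L-rhamnose, and sample at 0, 24 and 48 hours. Include a lower dose, around 0.2 mg/mL, since healthier cells may yield more protein overall. Put a terminator upstream of the promoter to block readthrough, and compare uninduced growth with an empty-vector strain.

There are two good alternatives:

- The nickel-inducible nrsB promoter is tight and strong at about 5 µM nickel, and needs no added regulator. Choose it for simpler cloning, but include a nickel-treated control because the metal can itself slow growth.
- A theophylline riboswitch added behind the promoter helps if leak still affects growth, although it usually costs some yield. Variant B is tight, while E* gives more protein but leaks more. Check both states with your own construct, since a weak switch can still be leaky.

Avoid anhydrotetracycline, which degrades under your continuous light, and IPTG systems, which tend to regulate poorly in this organism.

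Follow accumulation by western blot, using a small tag on an end that isn't needed for processing or assembly. Freeze the verified strain early and start each experiment from that stock, because mutants that have lost expression can quickly take over.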